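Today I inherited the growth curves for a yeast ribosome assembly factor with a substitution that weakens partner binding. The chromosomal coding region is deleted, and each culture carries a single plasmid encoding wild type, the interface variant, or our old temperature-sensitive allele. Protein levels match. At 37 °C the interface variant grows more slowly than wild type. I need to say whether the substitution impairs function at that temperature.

Does the variant ever share a cell with the temperature-sensitive protein? That is when leftover protein could monopolize the partner, or disguise a defect by co-assembling. Reports on this are mixed, so the genotype is worth checking. Here each allele is alone in a deletion background, which rules out both effects.

I'll fit log optical density against time during exponential growth and compare slopes across replicates. If the slowdown is reproducible, I'll report that the substitution impairs function at 37 °C. These strains are all I need.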